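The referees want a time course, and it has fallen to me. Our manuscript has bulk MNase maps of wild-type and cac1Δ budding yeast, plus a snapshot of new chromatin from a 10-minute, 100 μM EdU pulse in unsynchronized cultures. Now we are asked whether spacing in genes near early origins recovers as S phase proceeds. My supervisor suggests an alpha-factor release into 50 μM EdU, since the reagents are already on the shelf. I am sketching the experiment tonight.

Does our snapshot justify that plan? I don't think so. A brief asynchronous pulse is usable, but cac1Δ cells released from G1 into 50 μM EdU can activate their checkpoint and struggle through S phase while wild type carries on. Slow recovery might then be something I had caused, and extra late samples would carry the same stress. The evidence is qualitative and comes from this one mutant, so flow cytometry and a Rad53 blot, with and without EdU, belong in our response.

For the time course itself, I need to mark new DNA by mass in both strains.

First I grow them at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until all their DNA is heavy. They get 90 minutes of alpha factor in that medium, then filtration, a wash and 60 minutes in light rich medium, still with pheromone. I wash again and release into EdU-free light medium at 23°C. My provisional fixation times are 33, 38, 43, 48, 54, 60 and 80 minutes.

Next, purified DNA from each MNase digest goes into CsCl, made with 1.4 g per gram of Tris-EDTA. I run the vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours. I collect around 20 fractions, then dialyse and sequence the copied heavy-light pool and the uncopied heavy-heavy pool.

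Before interpreting anything, I want early heavy-light coverage centred on origins and broadening comparably in the two strains. Firing is stochastic, so age in minutes is the one-sided distance from isolated origins enclosing half the reads, in kb, divided by 1.6. Spacing comes from promoter-aligned peaks in the two pools, backed by dinucleosome lengths.

I give up some enrichment and the first five minutes or so of maturation. That is acceptable for a question about recovery across S phase.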